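"Red light has no effect" is the tempting conclusion when retinal pigment cells in plain buffer show an unchanged nitric oxide signal. Supply pyruvate, however, and light raises the signal, possibly because of how that fuel enters respiration. What looks like a property of cells can be a consequence of their provisions.

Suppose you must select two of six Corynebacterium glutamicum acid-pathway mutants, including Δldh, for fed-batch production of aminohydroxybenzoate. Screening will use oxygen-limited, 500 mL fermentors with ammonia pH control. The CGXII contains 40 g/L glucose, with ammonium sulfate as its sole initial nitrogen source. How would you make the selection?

The screen asks altered cells to prove themselves in a stripped-down medium, where anything in short supply can hide their potential. Match the parts:

- The plain buffer corresponds to CGXII without its usual urea.
- The absent light response corresponds to Δldh reaching about half its parent's biomass.
- "Light does nothing" corresponds to "redox imbalance makes this strain useless".

Selecting on growth could thus eliminate the best producer. The match is imperfect, because these bacteria already have fuel, so more glucose is not the remedy.

Urea restores Δldh growth to about the parent's level, possibly through nitrogen or CO2, although rescue of other deletions is unproven. Shortlist by titre divided by dry biomass at a common time, and check absolute titre, since scant biomass inflates the ratio. Before blaming redox balance, grow the candidates and parent in replicate with and without 5 g/L filter-sterilised urea. Then compare them in the same supplemented fed-batch medium, choosing on titre, yield and volumetric productivity.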